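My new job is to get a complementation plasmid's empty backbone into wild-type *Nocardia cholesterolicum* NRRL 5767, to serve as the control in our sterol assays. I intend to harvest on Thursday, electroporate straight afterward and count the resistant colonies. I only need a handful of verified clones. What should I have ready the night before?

Fresh cells of this strain give many more transformants when washed at room temperature, and very few when prepared ice-cold. Nobody has run the two together, so I can't credit temperature alone, but I know where to start. My water and 10% glycerol will stay on the bench overnight. I will wash three times with the water and once with the glycerol, bringing out the ice only for the final suspension, which I will use immediately. I expect tens of colonies from several micrograms, and I will judge the batch by PCR-confirmed clones.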